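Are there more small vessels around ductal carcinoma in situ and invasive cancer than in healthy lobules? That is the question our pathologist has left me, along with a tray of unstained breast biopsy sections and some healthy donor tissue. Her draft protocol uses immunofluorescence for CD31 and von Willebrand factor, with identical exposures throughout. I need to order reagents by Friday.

Two markers sound safe, but both can miss most healthy lobular capillaries, which stain for CD36 instead. Invasive tumor vessels show CD31 and largely lose CD36, with in situ lesions spanning both patterns. I could mistake changing markers for new vessels.

CD36 goes on the order. My density will be CD36-only plus CD31-only plus double-positive vessels, over area, leaving out fat cells. Since results elsewhere are mixed, I want proof on our donor slides that CD36-only profiles are capillaries, wrapped in laminin, holding red cells and joining CD31-positive vessels.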